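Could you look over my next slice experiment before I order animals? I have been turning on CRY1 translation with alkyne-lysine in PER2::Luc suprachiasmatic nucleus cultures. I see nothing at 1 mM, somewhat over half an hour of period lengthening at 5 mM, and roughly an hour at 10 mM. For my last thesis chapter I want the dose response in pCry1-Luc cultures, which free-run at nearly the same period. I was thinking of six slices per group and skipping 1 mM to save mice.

Keep 1 mM, because it will probably work in the new line. Your existing curve comes from a clock in which PER2, a protein that CRY1 binds, has luciferase attached. pCry1-Luc leaves PER2 intact and appears more responsive to extra CRY1. Similar free-running periods tell you little about that sensitivity.

1. Move your predictions upward by 0.7–1 h at each dose. Expect close to an hour at 1 mM, about an hour and a half at 5 mM, and around two hours at 10 mM. Just doubling your values would wrongly leave the lowest dose at zero, and just widening the error bars would leave them centred too low.

2. Run a pilot with both genotypes side by side and a single batch of virus. The evidence for this adjustment is narrow, and differences other than the fusion could contribute. You also need your own SD, which could be anywhere from a third of an hour to an hour.

3. Size the groups for a cautious low-dose effect, say 0.6 h. With 1 and 10 mM as your two primary comparisons against vehicle, 80% power takes about 19 × (SD/effect)² + 1 slices each. That means 15 if the SD is 0.5 h, or 27 if it is 0.7 h. Six could easily miss a real response.

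4. Put about a quarter more slices into the 10 mM group, so 19 in place of 15. Amplitude may drop by about half, and some traces may have no measurable period. Retain 5 mM as insurance, and state how many slices you exclude at each dose.

5. Confirm that the oscillator itself has slowed. The longer period should hold for several cycles, disappear after washout, and show up in a second signal, such as calcium, from the same cultures. A reporter that merely lags by a fixed time changes phase and leaves period alone.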